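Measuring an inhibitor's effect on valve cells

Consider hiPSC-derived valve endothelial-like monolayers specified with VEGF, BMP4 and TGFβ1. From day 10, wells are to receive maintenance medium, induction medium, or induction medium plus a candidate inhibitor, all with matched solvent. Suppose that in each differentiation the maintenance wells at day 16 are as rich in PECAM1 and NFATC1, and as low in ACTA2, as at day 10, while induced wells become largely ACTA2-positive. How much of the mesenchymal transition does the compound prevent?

Express the compound's effect as a share of the gap between induced and maintenance wells from the same differentiation. Score all the day-16 images with one threshold, divide ACTA2-positive cells by total nuclei, and average the replicate wells. Call the maintenance value M, the induced value I and the compound-treated value T. Then:

Percent inhibition = 100 × (I − T) / (I − M).

Zero means that the compound leaves the response untouched, and 100 means that it holds ACTA2 at baseline.

This calculation breaks down when unstimulated cells become mesenchymal by themselves, as monolayers specified with these three factors can between days 10 and 16. Laboratories differ in whether they see this, which is why a culture is judged by its controls on the final day. In this example those controls are still endothelial on day 16. The baseline is therefore sound, and the recipe stays as it is.

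Calculate one inhibition value for each independent differentiation, and report the mean with its confidence interval.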